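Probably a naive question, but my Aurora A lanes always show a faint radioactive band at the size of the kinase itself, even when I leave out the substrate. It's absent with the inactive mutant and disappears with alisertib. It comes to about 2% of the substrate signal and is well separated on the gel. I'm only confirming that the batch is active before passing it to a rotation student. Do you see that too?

That band is expected, and it is Aurora A phosphorylating itself. The kinase autophosphorylates on its activation loop, at Thr288 in the human protein, and at some other sites, so active preparations commonly pick up label with or without substrate.

Your controls are just the ones needed to show this. Losing the band with both the inactive mutant and alisertib ties it to Aurora A's own activity. Its faintness is normal too, because there is usually much less kinase than substrate in the reaction, and recombinant Aurora A is often already well phosphorylated during expression, leaving few sites free to take up label. At 2% of the substrate signal and well separated on the gel, it won't affect your readout. Simply leave it outside the box when you quantify the substrate band.

The batch is active, and you can hand it over. Give the student a copy of the gel image with both bands labelled, along with the enzyme amount, ATP concentration, incubation time and exposure you used, so they have a benchmark for their first assay. Single-use aliquots kept at -80 °C will help them reproduce it.

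It's also worth telling them that the faint band makes a handy internal control. If a new substrate stays blank while the kinase band appears as usual, they'll know that the enzyme was active and the labelled ATP went in.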